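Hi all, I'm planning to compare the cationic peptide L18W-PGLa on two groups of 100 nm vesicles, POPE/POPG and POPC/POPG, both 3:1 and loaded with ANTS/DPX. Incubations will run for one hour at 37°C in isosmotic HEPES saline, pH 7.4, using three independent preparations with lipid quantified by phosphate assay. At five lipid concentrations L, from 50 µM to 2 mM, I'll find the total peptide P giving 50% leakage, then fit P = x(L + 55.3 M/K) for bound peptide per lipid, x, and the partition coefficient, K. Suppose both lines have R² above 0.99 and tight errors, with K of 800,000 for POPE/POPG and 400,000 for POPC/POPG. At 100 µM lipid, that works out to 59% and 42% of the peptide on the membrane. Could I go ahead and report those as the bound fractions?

The arithmetic is right, but ANTS fluorescence reports separation of the dye from DPX, however that comes about. The slope represents bound peptide per lipid, and the intercept free peptide, only if 50% leakage requires the same membrane loading at every lipid concentration.

Different pore-forming efficiencies in PE and PC would not break that condition, since each composition gets its own x. Osmotic release is unlikely in isosmotic buffer, both mixtures should be fluid at 37°C, and the phosphate assay secures L. Electrostatic attraction makes K depend on loading, but if loading is constant along each line, that merely restricts the percentages to the peptide dose giving half leakage.

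Dye can also escape when vesicles adhere and fuse, and this is harder to dismiss. A cationic peptide can neutralize and bridge PG-containing membranes, and PE, with its small, weakly hydrated headgroup, favours close contact and fusion much more than PC does. Encounters become more frequent across the fortyfold lipid range, so the loading needed for half leakage could change with L, particularly in POPE/POPG. Aggregation could also hide membrane surface or retain dye. The risk therefore falls unequally on the two compositions being compared.

Excellent fits would not exclude it. If the required loading varied roughly as a constant plus a term in 1/L, the plot would stay straight while that extra bound peptide entered the intercept and was counted as free. Other smooth changes could also pass unnoticed, because the high concentrations dominate R² while K depends on a small intercept. Three preparations would reproduce such a bias faithfully. The twofold difference in K could thus reflect either affinity or a different route to leakage.

The 59% and 42% should not be reported as bound fractions on this evidence alone. Report K as an apparent, leakage-derived parameter, and obtain the fractions directly at 100 µM lipid and the corresponding peptide doses, by separating free peptide from dye-free vesicles and quantifying its tryptophan fluorescence against a lipid-free recovery control. Confidence is high that the fits cannot establish binding by themselves, although distortion by fusion remains an inferred risk.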